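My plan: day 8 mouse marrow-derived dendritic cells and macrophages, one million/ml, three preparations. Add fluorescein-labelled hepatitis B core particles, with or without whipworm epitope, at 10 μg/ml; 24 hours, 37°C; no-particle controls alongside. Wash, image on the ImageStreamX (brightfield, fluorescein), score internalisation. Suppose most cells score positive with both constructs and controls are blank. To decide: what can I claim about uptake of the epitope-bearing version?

My first question is whether particles stuck to the surface could score as internalised. No-particle controls only exclude autofluorescence, but imaging lets me distinguish a fluorescent rim from spots within an eroded brightfield mask. Some particles above or below the cell will project inside it. For that to explain most positives, though, these strongly endocytic cells would have to hold particles outside for 24 hours at 37°C, which I find unlikely. Fluorescein also dims in acidic endosomes, so it tends to understate internal material.

I then wonder whether the assay could hide a difference between constructs. That is quite plausible: after a day at 10 μg/ml, the percentage positive may be near its ceiling even if one enters several times faster. Brightness would also depend on labelling density and degradation.

I would claim that epitope-bearing particles are internalised by most marrow-derived dendritic cells and macrophages under these conditions, and that adding the epitope does not prevent uptake. I would support that with internalisation scores and representative images from the three preparations. Claiming equal or improved efficiency would need shorter times, lower doses and matched labelling, while epitope presentation would need its own assay.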